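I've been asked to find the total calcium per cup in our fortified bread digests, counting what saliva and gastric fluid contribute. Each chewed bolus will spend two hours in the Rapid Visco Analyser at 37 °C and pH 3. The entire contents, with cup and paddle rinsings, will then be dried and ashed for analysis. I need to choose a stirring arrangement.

Evaporation is the obvious worry, but I'm reporting milligrams per cup, so lost water doesn't count. I do have a cohesive lump in thin liquid, which a paddle can drag around whole, probably for want of anything fixed to break it on. That delays disintegration and makes viscosity readings unrepresentative, which is why such measurements call for three thin wall baffles.

To mislead me, though, it would have to affect something I measure. The bolus may well ride the paddle, but its calcium reaches the crucible whether it has dispersed or not. I take no aliquot and discard no solids. I'll use the ordinary smooth cup and standard paddle, run at 120 rpm, and ash everything as planned.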